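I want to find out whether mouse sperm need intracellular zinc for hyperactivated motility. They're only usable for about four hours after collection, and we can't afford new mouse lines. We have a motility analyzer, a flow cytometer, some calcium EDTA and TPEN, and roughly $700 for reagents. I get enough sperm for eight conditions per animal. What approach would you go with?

I'd compare acute TPEN treatment with the permeant copper chelator PSP-2, and with calcium EDTA, which stays outside the cell. In aerated medium, TPEN can strip even tightly bound Cu(I) by trapping it as Cu(II). Zinc blocks that too, so zinc rescue can't identify the metal. Price PSP-2 first, then FluoZin-3 AM, propidium iodide and zinc sulfate so you can confirm depletion in live sperm.

Use one or two males to titrate TPEN from 0.5 to 50 µM in your capacitation medium, since albumin and contaminating zinc shift the effective dose. Choose the lowest dose that clearly lowers the zinc signal while preserving viability and total motility. Pilot PSP-2 around 1 to 10 µM, checking its copper complex for toxicity too. Assuming 10 µM TPEN, my eight conditions would be noncapacitating medium, capacitating medium with vehicle, TPEN, TPEN premixed with equimolar zinc, TPEN followed by zinc at 60 minutes, PSP-2, PSP-2 preloaded with equimolar Cu(I), and 100 µM calcium EDTA. For the delayed rescue, start with 15 to 20 µM zinc and test that alone in the pilot, since excess zinc can itself inhibit capacitation. Keep DMSO at 0.1% throughout.

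Allow a 15 minute swim-out in noncapacitating medium, split the sample, and incubate at 37°C, measuring at baseline, 60 and 90 minutes. Record at least 200 sperm per condition in warmed chambers 80 to 100 µm deep, because shallow ones restrict hyperactivation. Stagger the tubes, fix your thresholds beforehand, and report hyperactivation as a percentage of motile sperm alongside total motility. Load separate aliquots with 1 to 2 µM FluoZin-3 AM for 30 minutes for flow cytometry. Plan on about six males, analyzed as paired replicates.

Zinc is favored if TPEN reduces hyperactivation, PSP-2 and calcium EDTA don't, and delayed zinc restores it. PSP-2 may not deplete sperm copper this quickly, so check pooled pellets by ICP-MS before trusting a negative. If PSP-2 inhibits and its copper complex doesn't, copper is implicated and TPEN's effect can't be assigned to zinc. If loaded chelators inhibit, suspect off-target effects. If calcium EDTA also inhibits, suspect extracellular metal or metal being drawn out of the cells. If delayed rescue fails, wash out the TPEN and retry with zinc plus about 0.5 µM pyrithione. TPEN also binds iron and manganese, so compare those and copper in a washout and add-back experiment before publishing.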